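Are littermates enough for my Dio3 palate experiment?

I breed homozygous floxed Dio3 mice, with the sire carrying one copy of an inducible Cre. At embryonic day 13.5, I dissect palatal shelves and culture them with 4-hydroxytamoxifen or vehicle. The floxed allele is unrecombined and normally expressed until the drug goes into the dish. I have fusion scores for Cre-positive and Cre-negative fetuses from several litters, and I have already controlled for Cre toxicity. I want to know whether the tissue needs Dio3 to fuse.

Yes, use the littermates. They can mislead when Dio3 is deficient during pregnancy, as in a heterozygous knockout intercross. There, even wild-type fetuses may be affected by their mother or neighbors, and you need parallel wild-type × wild-type matings to see it.

Your gene works normally until after dissection, so its loss cannot have altered the pregnancy. Extra matings would add nothing here. Compare fusion in treated Cre-positive and Cre-negative explants, check it against the vehicle cultures, and include litter as a random effect.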